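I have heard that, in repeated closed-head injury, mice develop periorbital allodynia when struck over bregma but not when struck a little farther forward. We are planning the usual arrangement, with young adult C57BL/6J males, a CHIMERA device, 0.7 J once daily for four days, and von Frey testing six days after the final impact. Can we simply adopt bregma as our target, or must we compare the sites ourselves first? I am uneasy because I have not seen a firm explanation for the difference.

Your strain, sex, age, device and schedule are the very ones for which this effect holds, so you can adopt bregma without a site comparison. Expect thresholds to drop by roughly 0.8 g. Moving the same impacts about 5 mm forward leaves thresholds near sham on that day.

The reason is indeed unsettled. A bregma hit may damage trigeminal endings near sutures and vessels, or it may move the head differently and produce a worse brain injury than righting time can reveal. The target works under either explanation.

Here is the procedure.

1. Anesthetize with isoflurane, and give shams matching anesthesia on all four days.
2. Fix the head by external landmarks, with bregma centered on the piston's path at the midline.
3. Verify the actual contact, for instance with ink on the piston. A few millimeters decide the outcome, so spend your effort here.
4. Deliver the single 0.7 J impact each day and time righting.
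5. Six days after the fourth impact, have a blinded tester measure periorbital thresholds, and compare them with sham.

It is tempting to assume that the right energy, the right number of hits and the expected righting delay mean that the model is working. However, both sites add close to a minute to righting. Glial markers cannot settle the matter either, as they rise at both sites, though more strongly at bregma. Should you get delayed righting with normal thresholds, look at placement before turning up the energy or doubting the assay.

For supporting evidence, grimace scores rise around day five after bregma impacts, and trigeminal ganglion Egr1 mRNA rises around day seven, although the latter reports injury and is no test of pain. Forward impacts should not be called painless, since spontaneous pain or smaller or differently timed threshold changes remain possible.

Go straight to your main experiment with verified bregma impacts.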